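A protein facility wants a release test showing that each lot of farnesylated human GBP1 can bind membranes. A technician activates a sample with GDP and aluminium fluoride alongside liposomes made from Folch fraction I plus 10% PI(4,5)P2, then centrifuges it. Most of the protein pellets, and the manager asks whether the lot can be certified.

**Does this result justify certification?**

It does not. With Folch, even when enriched in PI(4,5)P2 or phosphatidylserine, GBP1 mainly builds unattached discs and stacks, which also sediment.

**Which liposomes should the facility use?**

It should use brain polar lipid extract or Folch with 25% cholesterol, both of which support binding. Findings differ between laboratories, so each lipid delivery needs checking with a trusted protein lot.

**What should count as a pass?**

Activation should clearly raise protein-to-lipid FRET, and electron micrographs should show a fringe hugging the vesicles.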